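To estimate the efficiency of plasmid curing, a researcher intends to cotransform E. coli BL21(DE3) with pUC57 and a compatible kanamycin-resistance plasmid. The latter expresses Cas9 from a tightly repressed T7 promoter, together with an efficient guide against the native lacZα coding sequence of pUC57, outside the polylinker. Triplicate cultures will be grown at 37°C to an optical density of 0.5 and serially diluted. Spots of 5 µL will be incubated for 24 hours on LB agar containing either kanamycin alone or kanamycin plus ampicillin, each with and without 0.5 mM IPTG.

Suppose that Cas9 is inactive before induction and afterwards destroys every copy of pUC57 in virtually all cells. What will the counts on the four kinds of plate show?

My first expectation is that induction removes pUC57, leaving cells that grow on kanamycin but not on kanamycin plus ampicillin. That requires cured cells to survive, so I need to ask whether Cas9 has anything else to cut.

General toxicity from T7-driven Cas9 expression could reduce colony size or number, by an amount that depends on the construct. But there is a much more definite problem in the guide. The native lacZα sequence of pUC57 comes from the E. coli lacZ gene, and BL21(DE3) has an intact chromosomal lacZ, as well as a short lacZ segment in the DE3 prophage. A target within that native sequence, away from the polylinker, should be present on the chromosome with the same PAM.

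Could the cells tolerate that? Cas9 efficient enough to destroy hundreds of plasmid copies will also cut every copy of the chromosomal site. That leaves no intact sister template for recombination, and E. coli has no efficient end-joining pathway. It doesn't matter that lacZ is dispensable, because the break itself is lethal. I would expect killing by several orders of magnitude, as a rough estimate.

Without IPTG, then, both kinds of plate should show full and similar counts, roughly 10^8 CFU per mL of culture. With IPTG, counts should collapse on both kanamycin alone and kanamycin plus ampicillin. The few survivors in the least diluted spots will mostly be escapers with defective Cas9, guide or T7 expression, and many will still carry pUC57. The ratio between the induced plates therefore won't measure curing and could even suggest that little occurred.

I would switch to a guide against a plasmid-specific sequence such as bla, checked against both the host genome and the Cas9 plasmid. I would also induce cells carrying only the Cas9 plasmid to confirm that they survive.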